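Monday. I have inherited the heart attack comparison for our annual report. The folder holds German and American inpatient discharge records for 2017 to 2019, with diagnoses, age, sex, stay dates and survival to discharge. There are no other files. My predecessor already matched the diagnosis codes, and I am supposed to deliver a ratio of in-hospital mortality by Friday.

Matching codes won't give me matching populations. American emergency department deaths may be billed as outpatient visits, while Germany normally counts them as inpatients and so looks worse. I can't restore those deaths from these files, so I'll remove every stay with identical admission and discharge dates in both countries, survivors too. That gives (deaths − same-day deaths)/(cases − same-day cases). I'll use the dates, since recorded stay length may round up to one. Then I'll standardize by age and sex and show both the original and restricted ratios, noting that restriction understates absolute mortality.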